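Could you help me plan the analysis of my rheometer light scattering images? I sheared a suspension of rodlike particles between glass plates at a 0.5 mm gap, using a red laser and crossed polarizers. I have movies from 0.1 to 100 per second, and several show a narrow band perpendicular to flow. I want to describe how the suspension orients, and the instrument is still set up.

Such bands are usually read as flow-aligned domains, but the fixture or optics can imitate them, even with your polarizers crossed. Start by imaging without sample, at unchanged settings, over several lower plate angles. One angle is inadequate because the band may arise from only part of the glass. If blanks show it, clean and remeasure, then exclude any remaining artifact with a fixed mask before plotting intensity against azimuth. This problem's prevalence is unknown. Interpret the band only if every blank lacks it and it follows shear after cleaning and reloading.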